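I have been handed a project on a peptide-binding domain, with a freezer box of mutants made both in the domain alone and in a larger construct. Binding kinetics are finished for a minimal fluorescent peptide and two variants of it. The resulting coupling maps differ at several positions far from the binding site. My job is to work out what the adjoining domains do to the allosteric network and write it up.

I am tempted to start explaining the largest differences, but every number comes from a complex containing one clipped, labeled ligand. With more native sequence, strong distal couplings could fade and the maps could converge. Seeing them with both variants doesn't settle this, because the variants share a length and a dye. Nor would a quick affinity check, since couplings can shift while wild-type Kd stays put. I need full cycles with a longer ligand before I write any mechanism.

First, I'll obtain a natively extended peptide with the same substitutions and measure both constructs at both lengths. If protein is scarce, I'll cover the residues I mean to discuss and some with couplings near zero.

Second, I'll compare trace shapes. The short ligand might resolve two conformations where the long one gives a single phase. Each Kd = koff/kon must use rates from one conformation, and I'll record which.

Third, I'll calculate RT ln[(Kp × Kl)/(Kw × Kpl)]. Here w is the wild-type pair, p the protein mutant, l the ligand mutant and pl the double. I must say that negative means weaker binding than additivity predicts, since some people reverse the sign.

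Fourth, I'll subtract the lone domain's coupling from the larger construct's for every residue and ligand. I'll repeat several whole cycles and add independent errors in quadrature. Even at about 0.1 kcal/mol per coupling, I shouldn't trust differences below 0.2–0.3.

Fifth, I'll compare those differences across lengths. Survivors support an influence of the adjoining domains for the ligands tested. Anything lost gets reported as particular to its complex. If I can't get the longer peptide, my conclusion will name the length and label and make no residue-level rewiring claims.

I also can't assume that the longer map is the true one. Lengthening moves the fluorophore, and separating those effects takes a relocated dye or competition with unlabeled peptides of both lengths. The evidence for length dependence is slim, so its size and direction here must come from my own measurements.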